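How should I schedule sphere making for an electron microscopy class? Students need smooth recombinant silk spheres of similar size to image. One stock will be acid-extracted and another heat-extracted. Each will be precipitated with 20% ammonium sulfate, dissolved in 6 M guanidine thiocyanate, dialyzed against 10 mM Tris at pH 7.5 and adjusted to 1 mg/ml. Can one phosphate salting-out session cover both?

Best answer: The usual worry is that silk concentration changes sphere size, but yours is matched.

A subtler issue is that proteins with different pasts can assemble differently, probably because they retain different folds. Acid-extracted silk used directly can give larger, porous spheres, which are also more negative and load more doxorubicin than its soluble charge suggests.

For size and texture to differ, though, that history must survive until salting-out. Your precipitation and guanidine steps are the very treatment that brings the two stocks to similar size and appearance. Whether charge and loading converge is unknown, but your class uses neither.

Book one session, and add one volume of each stock to ten of 2 M potassium phosphate, pH 8, as usual.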